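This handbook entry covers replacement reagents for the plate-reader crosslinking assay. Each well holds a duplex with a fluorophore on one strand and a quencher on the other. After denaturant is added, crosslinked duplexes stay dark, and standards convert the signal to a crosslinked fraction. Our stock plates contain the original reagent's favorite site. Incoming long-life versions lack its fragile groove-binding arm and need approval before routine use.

1. Add duplexes the original rejects. Its arm may both secure the favorite site and exclude others, so losing it can invert the preference.
2. Read both reagents on every duplex in matching buffer. A replacement with all its reactive groups can look dead on stock plates.
3. Keep each reagent's best duplex below saturation, because plateaus hide differences.
4. Rank duplexes within each reagent, since effective doses differ. Approve only when rankings and separately mapped reaction sites agree. Evidence for inversion is sparse, so measure it each time.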